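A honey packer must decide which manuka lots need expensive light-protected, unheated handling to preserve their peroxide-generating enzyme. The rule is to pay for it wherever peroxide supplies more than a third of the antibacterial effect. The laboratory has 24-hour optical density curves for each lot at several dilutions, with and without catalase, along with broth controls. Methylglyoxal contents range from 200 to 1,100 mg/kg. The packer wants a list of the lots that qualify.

The usual calculation assigns all catalase rescue to peroxide, but catalase can also weaken methylglyoxal (MGO) inhibition, so lots could qualify falsely.

Sub-inhibitory manuka mainly extends lag. Define delay D as the time to 10% of untreated maximum blank-corrected OD, minus that of broth with the same catalase treatment. Suppose peroxide contributes H hours, MGO contributes M, and everything else contributes S:

D(honey) = H + M + S.

Catalase removes H and also some portion R of M:

D(honey + catalase) = M − R + S.

Their difference is therefore P = H + R. These curves alone cannot separate the two terms. Run artificial honey matched to each lot's MGO, identically diluted, for 24 hours with and without catalase:

R = D(MGO) − D(MGO + catalase).

The peroxide share then lies roughly between (P − R)/D(honey) and P/D(honey). List lots whose whole range exceeds one third, and mark those straddling it as unresolved. Additive delays and equal MGO behaviour in both mixtures are unvalidated assumptions, so measure peroxide production before committing money.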